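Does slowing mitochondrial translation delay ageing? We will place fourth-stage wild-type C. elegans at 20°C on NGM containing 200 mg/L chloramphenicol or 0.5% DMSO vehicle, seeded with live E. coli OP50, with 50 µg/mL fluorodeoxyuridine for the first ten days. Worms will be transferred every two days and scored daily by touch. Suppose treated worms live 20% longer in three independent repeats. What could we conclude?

Let's draw the two plates and list what differs. We intend one to hold worms with slower mitochondrial translation. But chloramphenicol inhibits mitochondrial ribosomes because they resemble bacterial ones, and each plate also holds live bacteria. OP50 is sensitive, and 200 mg/L is several times an ordinary selection dose. So our controls eat a growing lawn, while our treated worms eat an arrested one.

How much could that matter? If we seed directly onto drug plates, the lawn will be thin and the worms may be diet-restricted. Even with plenty of food, we have changed bacterial metabolism and suppressed the colonisation of the pharynx and gut that helps kill old worms. Simply killing or arresting OP50 can lengthen life by roughly tens of percent, so it could explain our entire 20%. Transferring every two days renews that difference, and three repeats reproduce it.

We might expect fluorodeoxyuridine to cancel because both arms get it. However, bacteria metabolise it and influence its potency, so arrested and growing lawns may deliver different effective doses. That is probably a smaller effect, but it is another reason to match the state of the food. The DMSO should largely cancel, provided both arms contain 0.5%.

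We could conclude that chloramphenicol extends lifespan on live OP50 under these conditions, but we could not attribute that to mitochondrial translation. To separate the explanations, we would give both arms equal amounts of the same killed bacteria, for example paraformaldehyde-treated and washed OP50. We would also check that mitochondrially encoded protein falls relative to nuclear-encoded protein, and test an independent intervention such as mrps-5 knockdown. If the extension disappears on killed food, the bacterial explanation is favoured. If it persists alongside reduced mitochondrial translation, we have real support for the hypothesis.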